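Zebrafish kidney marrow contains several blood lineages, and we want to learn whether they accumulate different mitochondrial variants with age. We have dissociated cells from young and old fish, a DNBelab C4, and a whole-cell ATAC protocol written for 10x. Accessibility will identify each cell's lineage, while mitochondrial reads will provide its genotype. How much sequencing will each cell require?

A quick estimate would treat mitochondrial yield as fixed, although preparation largely sets it. Only retained, amplifiable fragments become reads, so depth equals mapped pairs × mitochondrial fraction × usable bases per pair × nonduplicate fraction / mitochondrial genome length. Quadrupling the mitochondrial fraction therefore quarters the pairs required. The 10x protocol's formaldehyde depresses that fraction on C4, possibly through crosslinks that stall PCR. Substitute precooled absolute methanol, which does not crosslink, for 10 minutes on ice. A severalfold gain is plausible but unconfirmed in fish, so measure it before budgeting.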